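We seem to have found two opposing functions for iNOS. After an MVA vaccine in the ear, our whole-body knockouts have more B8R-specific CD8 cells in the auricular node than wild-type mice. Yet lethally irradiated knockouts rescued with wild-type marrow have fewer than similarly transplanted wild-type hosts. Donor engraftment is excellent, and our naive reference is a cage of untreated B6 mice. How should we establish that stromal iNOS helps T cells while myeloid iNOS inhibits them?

The effect changes direction in the only group that combines irradiation with host iNOS deficiency. Such mice can fail to accumulate circulating lymphocytes in an inflamed node, although unirradiated knockouts do so normally. A shortage of recruited precursors could explain your reversal without any helpful stromal function. Good engraftment does not exclude this, and untreated B6 mice cannot provide a chimera's baseline.

Repeat all four groups with vaccinated and mock-injected arms, harvesting before effector exit. If possible, add knockout marrow into knockout hosts to see whether the enhanced response survives transplantation at all.

For total cells and then bystander lymphocytes, calculate each group's fold swelling as the vaccinated geometric mean over the mock geometric mean. Compare these using confidence intervals for the group-by-vaccination interaction on log counts. The defect is only sparsely documented, so establish whether your mice have it.

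Interpret B8R counts as expansion only if swelling is similar. If the knockout hosts barely swell, leave the stromal function open. Converting to percentages will not help, because the cells were primed under different conditions.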